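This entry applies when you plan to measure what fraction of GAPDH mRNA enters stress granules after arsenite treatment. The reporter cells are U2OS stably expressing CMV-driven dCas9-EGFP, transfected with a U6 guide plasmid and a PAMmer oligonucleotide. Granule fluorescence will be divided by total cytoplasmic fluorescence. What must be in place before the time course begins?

1. Pilot three or six tandem guide cassettes on one marked plasmid beside a single cassette. Guide dose can limit dCas9 relocation, so one cassette may leave you calculating granule fractions from background.
2. Include PAMmer and copy-matched non-targeting controls at equal total DNA, because relocation alone doesn't prove binding.
3. Compare cytoplasmic intensity and cytoplasm-to-nucleus ratio in marker-positive cells at 24 hours. An equal rise in controls is nonspecific.
4. Confirm transcript identity by smFISH.
5. Start the time course only with validated labeling above control. If labeling is weak, add cassettes before replacing the spacer.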